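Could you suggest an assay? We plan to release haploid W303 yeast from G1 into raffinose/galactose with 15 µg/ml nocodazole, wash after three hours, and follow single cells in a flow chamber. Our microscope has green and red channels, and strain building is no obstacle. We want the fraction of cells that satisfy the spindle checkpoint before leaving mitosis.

The obvious choice is to watch the cyclin Clb2 disappear, but that records a gate opening, whereas you want to know whether the condition for opening was met. When a restraining signal dwindles gradually, a switch may trip before the signal is gone.

Here the restraint comes from unattached kinetochores, which take up to an hour to reattach. The arrest probably weakens as they become fewer, until a random fluctuation activates APC/C, the ligase that marks Clb2 for destruction. Counting every such exit as recovery would inflate your answer two- to threefold.

Slippage stays common after washout. Under your conditions, expect about 60% of cells that fully degrade Clb2 to start with Mad2 still at kinetochores. So film Mad2-GFP alongside Clb2-mCherry from G1, taking about eleven Mad2 planes 0.3 µm apart. Deconvolve, maximum-project, apply a Laplacian-of-Gaussian filter, and use each cell's maximum as its localization index. Report arrested and partially degrading cells separately. Count the others as satisfied only if, when Clb2 starts its sustained fall, the index is below 1.1 times the highest G1 value.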